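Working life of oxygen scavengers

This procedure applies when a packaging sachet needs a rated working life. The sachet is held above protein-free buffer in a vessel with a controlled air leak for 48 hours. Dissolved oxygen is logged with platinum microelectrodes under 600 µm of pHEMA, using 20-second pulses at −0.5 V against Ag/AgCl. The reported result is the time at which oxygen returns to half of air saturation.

1. Cap the pulse count first. Repeated pulsing can raise these sensors' current, making sachets seem exhausted early, even when oxygen replenishes between readings.

2. Divide tolerable drift by gain per pulse, provisionally 0.1%. Allowing 5% gives 50 pulses, so hourly readings fit this run.

3. Verify that schedule on three or more sensors in protein-free buffer at fixed oxygen and temperature for 48 hours, because the per-pulse figure is only approximate.

4. Recheck air saturation before reporting a lifetime, since increased current suggests the threshold was crossed prematurely.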